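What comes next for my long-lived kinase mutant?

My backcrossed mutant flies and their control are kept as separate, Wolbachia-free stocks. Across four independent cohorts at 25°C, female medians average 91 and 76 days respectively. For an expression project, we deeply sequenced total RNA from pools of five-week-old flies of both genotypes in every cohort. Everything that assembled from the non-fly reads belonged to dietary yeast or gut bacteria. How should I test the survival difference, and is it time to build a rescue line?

Best answer: Yes, analyze what you have and move toward the rescue.

A gap between separately kept stocks can mislead when one carries an unnoticed infection, particularly Nora virus. A control that dies early then makes an ordinary mutant seem long-lived in cohort after cohort. Your sequencing already answers that concern. Nora has an RNA genome, and a substantial infection would show up in deep total RNA data from old flies. You sampled both genotypes, at a suitable age, from the very cohorts you scored, and found only yeast and bacteria. A control median of 76 days fits that picture. There is no reason to rederive these stocks.

Take one median per genotype per cohort and run an ANOVA with genotype as the factor and cohort as a block. Correct for multiple comparisons if you test several contrasts. Show the survival curves, but avoid treating every fly as independent, because vial mates share conditions.

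If the difference holds, restore the kinase in the mutant background and ask whether lifespan returns to the control value. An independent allele would also serve.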